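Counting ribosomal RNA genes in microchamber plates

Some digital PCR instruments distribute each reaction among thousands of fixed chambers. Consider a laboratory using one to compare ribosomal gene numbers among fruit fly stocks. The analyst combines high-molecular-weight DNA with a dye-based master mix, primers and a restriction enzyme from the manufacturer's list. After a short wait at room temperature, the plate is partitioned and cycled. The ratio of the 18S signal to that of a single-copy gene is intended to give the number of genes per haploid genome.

That ratio is valid only if the tandem genes come apart before the chambers are sealed. A fragment bearing several repeats lights up one chamber, just as a single repeat does, and cutting it after partitioning cannot redistribute the copies. Incomplete digestion therefore lowers the estimate, even when the plots look clean.

A manufacturer's recommendation does not establish that an enzyme works under the conditions of setup. In the EvaGreen Supermix used for QX200 droplets, HindIII-HF and BamHI-HF can leave DNA mostly uncut at room temperature yet cut at 37 °C, whereas ScaI-HF can cut without warming. Knowledge of this effect is confined to one formulation, and the size of the resulting bias is uncertain. Each combination of enzyme, mix and temperature should be checked directly.

1. Select an enzyme that cuts between successive copies of the target and leaves both the target and reference amplicons whole.
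2. Assemble two 22 µL reactions in tubes, using the instrument's own mix at 1×, 5.5 U of enzyme and about 140 ng of DNA. This amount makes the DNA visible on a gel.
3. Keep one tube at room temperature and the other at 37 °C for 15 minutes. Prepare an uncut control and a control digested in the enzyme's recommended buffer.
4. Separate all four on agarose. Intact genomic DNA remains near the top of the gel, while digested DNA spreads into a smear.
5. Choose a condition that resembles the digested control, and apply it before loading the plate. If neither qualifies, try another enzyme, or digest the DNA separately and dilute it into the mix.
6. Verify that any warming step leaves the blanks unchanged. Finally, measure a predigested aliquot or a sample of known copy number, since a smear can conceal repeats that remain joined.

Once the counts agree with that control, use the same conditions for every stock.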